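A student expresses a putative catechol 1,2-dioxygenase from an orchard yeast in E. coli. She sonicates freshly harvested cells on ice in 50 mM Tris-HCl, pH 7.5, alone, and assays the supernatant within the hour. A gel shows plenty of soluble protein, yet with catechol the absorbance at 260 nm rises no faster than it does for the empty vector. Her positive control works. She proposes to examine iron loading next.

Her proposal is sound. A soluble yeast catechol dioxygenase can appear dead when the lysis buffer contains Roche cOmplete EDTA-free protease inhibitor, or when the extract has been frozen or stored. Such samples need a fresh, inhibitor-free retest. Hers was made in Tris alone and read within the hour, so those explanations do not apply.

She should record the preparation as inactive on catechol, purify the protein and measure its iron content. If iron is present, tag placement and other substrates are the next things to examine before she questions the annotation.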